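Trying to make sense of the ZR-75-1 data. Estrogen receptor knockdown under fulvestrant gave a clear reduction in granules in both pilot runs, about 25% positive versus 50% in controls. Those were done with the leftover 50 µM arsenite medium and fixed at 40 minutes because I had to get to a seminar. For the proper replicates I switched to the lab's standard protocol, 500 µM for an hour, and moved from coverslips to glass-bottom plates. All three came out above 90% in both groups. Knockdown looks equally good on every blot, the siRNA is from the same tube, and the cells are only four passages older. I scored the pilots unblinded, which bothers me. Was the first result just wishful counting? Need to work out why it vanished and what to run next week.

Most likely I saturated the assay. Receptor inhibition can sensitize cells to mild arsenite, and knockdown seems only to delay assembly, so strong stress or late fixation hides the gap. Counting bias is still possible, but these replicates don't test it. The plates and four passages are unlikely culprits.

First I'll have someone code the pilot images, or preferably the coverslips for fresh fields, and rescore blind. I'll also measure granule number and area per cell in the 500 µM images.

The window is uncertain in ZR-75-1, and the leftover medium may have lost potency. Next week I'll titrate fresh arsenite at 0, 10, 20, 50 and 100 µM for 60 minutes in control-siRNA cells, with and without fulvestrant. I'll take the lowest dose giving clear granules with fulvestrant while either treatment alone stays at background.

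Then I'll compare control and knockdown under fulvestrant at 30, 40, 60 and 75 minutes, scoring 200 cells per condition blind in three replicates, with 500 µM as a positive control only. An early gap that closes means delayed assembly, which I'll confirm with a second siRNA. If there's no gap even early, I'll drop the pilot result.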